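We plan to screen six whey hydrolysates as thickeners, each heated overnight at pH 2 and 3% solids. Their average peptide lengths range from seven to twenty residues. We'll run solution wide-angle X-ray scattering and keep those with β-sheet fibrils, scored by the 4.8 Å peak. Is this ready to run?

Your mixed materials all face a single criterion, and whatever takes another form will be recorded as absent. Microscopists undercount scabies this way when they look for whole mites and eggs and pass over broken pieces. Your peak is that checklist, so you might discard useful hydrolysates.

Some short peptides form β-sheet fibrils without a 4.8 Å reflection, possibly by packing obliquely. A peak near 6 Å may instead mark stacked sheets, despite being under the usual 8–12 Å. Whether whey does this needs checking. Before rejecting anything, run infrared in D₂O at the same concentration, acidity, counterion and age. Keep samples with a strong, narrow band near 1620 cm⁻¹ and fibrils under cryo-electron microscopy.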